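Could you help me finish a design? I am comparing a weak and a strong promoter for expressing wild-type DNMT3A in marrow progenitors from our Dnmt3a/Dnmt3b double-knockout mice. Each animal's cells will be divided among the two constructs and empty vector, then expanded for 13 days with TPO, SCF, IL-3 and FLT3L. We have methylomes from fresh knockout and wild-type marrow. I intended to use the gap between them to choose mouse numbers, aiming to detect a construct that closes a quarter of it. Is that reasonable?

Yes, you can use that gap as it stands. I would reduce it if your starting cells still made working DNMT3A, as Dnmt3b single knockouts and R878H heterozygotes do. Those cells recover some methylation during a couple of weeks in cytokines, even with an empty vector. Your double knockouts lack the enzyme thought to drive that recovery, so there is no reason to budget for it.

Start by calling hypomethylated regions from your two sets of fresh methylomes, and freeze the list before looking at any cultured samples. Average across those regions to get one value per mouse. Call the knockout mean M and the wild-type mean W.

Next, set your target difference to d = 0.25(W − M), with the vector arm expected near M. A 60-point gap, for instance, would make d equal to 15 points.

Because you are splitting each animal's cells, use a paired calculation. Estimate s, the standard deviation of within-mouse differences between arms, from comparable cultures or a small pilot. For 80% power at a two-sided 5% level, you need roughly 8s²/d² + 2 mice. Confirm that in a paired t-test calculator, tightening the threshold for multiple comparisons. If separating the two promoters matters most, substitute the smallest difference between them that you care about.

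Then transduce at comparable efficiency, collect the transduced cells from every arm on day 13, and sequence them together. Test each construct against its own animal's vector sample, and report (construct − vector)/(W − vector). The strong-promoter arm can double as your positive control.

Finally, glance at the vector values beside M as ordinary quality control, since experience with these cultures is still limited. An unexpected increase should send you to the reads over the deleted Dnmt3a exons, because incompletely deleted cells can imitate recovery. Otherwise, proceed as you intended.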